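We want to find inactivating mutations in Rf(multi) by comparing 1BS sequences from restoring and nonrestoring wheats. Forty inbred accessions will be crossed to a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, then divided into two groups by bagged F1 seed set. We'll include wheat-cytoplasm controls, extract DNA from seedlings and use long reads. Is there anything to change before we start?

Look at where your group labels come from. Each describes the performance of one hybrid, yet you will treat it as a property of one locus. Whenever a trait can fail with the gene intact, a group defined by failure may contain perfectly good alleles.

Your "nonrestorers" could therefore include functional Rf(multi). You might chase harmless variants, or reject the right candidate gene because both groups share its sequence. Fertility in wheat cytoplasm won't catch this, as it says nothing about whether 1BS caused the failure.

An almost sterile F1 from this cross can give normally restored offspring in the first backcross, without any change in dose. The reason is unknown and the evidence narrow, but be prepared for your negative group to shrink or even vanish.

Hold the sequencing until you have backcrossed those F1s, as females, to the 1RS.1BL maintainer. Genotype the progeny, bag the 1B + 1RS.1BL plants, and compare them with a known single-dose restorer, which should set roughly 2 seeds per spikelet. Move accessions that match it into the restoring group. Admit the others as negatives only once further backcrosses and a second tester agree.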